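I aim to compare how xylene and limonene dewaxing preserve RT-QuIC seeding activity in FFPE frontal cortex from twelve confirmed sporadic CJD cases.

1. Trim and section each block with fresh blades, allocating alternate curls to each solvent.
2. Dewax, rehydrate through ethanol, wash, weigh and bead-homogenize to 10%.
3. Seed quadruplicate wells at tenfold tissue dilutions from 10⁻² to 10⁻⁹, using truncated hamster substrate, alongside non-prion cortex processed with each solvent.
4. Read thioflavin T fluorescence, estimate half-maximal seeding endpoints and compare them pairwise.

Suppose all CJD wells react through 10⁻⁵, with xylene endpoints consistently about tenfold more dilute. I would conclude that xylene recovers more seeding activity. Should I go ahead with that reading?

Seeds in a curl can reach the homogenate, remain trapped in wax, leave with fragments in discarded washes, or lose activity during processing. A solvent that changes any of these changes how much activity is recovered, so these routes would explain the proposed conclusion without undermining it. The real threats are those that shift the endpoint while recovery stays the same.

One is carryover. Limonene is less volatile than xylene, and residual solvent or paraffin could inhibit amplification or disturb thioflavin T fluorescence. However, ethanol and washing remove much of the solvent, and the endpoints lie beyond a 10⁻⁵ dilution. Every CJD well reacts at 10⁻², where any residue is at least a thousand times more concentrated. Inhibition of the assay is therefore a poor explanation for failure only at high dilution.

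Weighing is another, since retained wax or water would count as tissue and make one homogenate weaker than its nominal 10%. To explain a tenfold gap alone, though, roughly nine-tenths of the limonene pellet would have to be extra material. A modest contribution is possible, but one that large is implausible for matched curls given the same washes.

Xylene processing might instead promote spontaneous substrate conversion, extending the apparent endpoint, but the solvent-matched non-prion cortex would expose that. Patchy prion deposition is addressed by alternating curls, and transfer between cases by fresh blades. Quadruplicate tenfold dilutions give coarse individual endpoints, yet that imprecision would not consistently favour one solvent across twelve pairs.

With the negative controls remaining negative, go ahead with the reading as planned. The risk of an artefact this large appears low, and it is very likely that xylene recovers more seeding activity under this protocol, by roughly tenfold. That wording appropriately leaves open whether xylene releases more seeds or damages fewer.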